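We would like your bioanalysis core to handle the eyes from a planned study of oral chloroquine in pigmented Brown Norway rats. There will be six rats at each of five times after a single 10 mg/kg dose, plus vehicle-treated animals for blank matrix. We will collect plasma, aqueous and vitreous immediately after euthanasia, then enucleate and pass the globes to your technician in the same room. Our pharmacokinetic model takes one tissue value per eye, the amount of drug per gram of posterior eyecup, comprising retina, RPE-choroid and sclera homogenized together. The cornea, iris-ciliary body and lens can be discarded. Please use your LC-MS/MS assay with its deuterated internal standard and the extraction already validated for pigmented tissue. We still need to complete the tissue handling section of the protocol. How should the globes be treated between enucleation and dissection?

Chloroquine is a weak base that accumulates in lysosomes and binds strongly to melanin, so I expect steep gradients in these eyes, with far more in the RPE-choroid than in the retina or sclera. After death, pH gradients collapse and some drug can move between layers. My first thought is therefore to freeze each globe at once, so that the last eye dissected hasn't had longer to change than the first.

But your model takes the whole posterior eyecup. Drug moving from RPE to retina or sclera ends up in the same homogenate and leaves your number unchanged. Only drug entering or leaving that piece, or a change in its weight, should matter.

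Loss into the ocular fluids seems a small risk, since you will already have removed the aqueous and most of the vitreous, and melanin should hold most of the drug in place. Chloroquine is also chemically stable enough that a short wait doesn't concern me. Recovery from pigment and matrix effects are covered by the validated extraction and deuterated standard. A punctured globe could dry in open air, or take up water and lose some drug in saline, but a small closed tube avoids both.

The iris and ciliary body are the other rich store of drug, and you want them excluded. I expect little diffusion from them over minutes. Freezing and thawing, however, would rupture pigmented cells and could shed drug-laden melanin into the cup, as well as making a clean cut harder in a collapsed eye. So freezing would add a risk while preserving a distribution you aren't measuring. With our technician in the same room, there is no transport delay to justify it either.

I'm confident that ordinary fresh dissection is right here. For the protocol, I would write: "Place each globe in a closed, labelled tube on wet ice, without buffer or fixative, and dissect it unfrozen as soon as practical, normally within 30 minutes. Remove the cornea, iris-ciliary body, lens and residual vitreous, then weigh the posterior eyecup in a tared tube and freeze it at −80°C until homogenization."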